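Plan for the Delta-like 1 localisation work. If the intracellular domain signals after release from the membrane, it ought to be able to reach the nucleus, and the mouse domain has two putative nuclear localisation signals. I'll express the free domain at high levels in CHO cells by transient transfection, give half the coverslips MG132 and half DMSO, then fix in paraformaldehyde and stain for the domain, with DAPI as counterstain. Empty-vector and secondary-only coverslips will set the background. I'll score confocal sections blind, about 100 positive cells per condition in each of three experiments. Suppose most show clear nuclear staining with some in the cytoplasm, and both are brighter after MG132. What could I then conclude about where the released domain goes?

I start by asking what would have kept this protein out of the nucleus. The domain is only about 150 residues, roughly 17 kDa, well below the approximate 40 kDa size at which passive passage through nuclear pores becomes slow. Unless something holds it in the cytoplasm or exports it, I would expect nuclear staining whether or not the putative localisation signals work. Clear enrichment over the cytoplasm would suggest import or nuclear binding, but would not distinguish them.

That makes me think about the amount expressed. Too much protein would not force the pores open, but it could saturate whatever normally retains or destroys the fragment. The natural domain is released in small amounts at the membrane, beside partners that can bind its PDZ-binding tail and ligases that ubiquitinate it. The transfected version never starts there and could plausibly be a hundredfold or more in excess, as a rough guess. That is ample to overwhelm limited binding sites, and scoring clearly positive cells favours the highest expressers. Empty-vector and secondary-only coverslips cannot reveal this.

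I also wonder whether MG132 adds evidence about location. Brighter staining in both compartments fits proteasomal turnover, but it raises the load further and says little about where a scarce fragment would go. If anything, rapid turnover makes it more plausible that little of the natural fragment survives to accumulate.

I would conclude that the overexpressed free domain can enter CHO nuclei and is probably degraded by the proteasome. I could not conclude that the released domain normally accumulates there, still less that it signals. That needs a further test: express it at low levels from a single-copy or titratable construct and measure nuclear-to-cytoplasmic ratios, then follow the fragment cleaved from full-length Delta-like 1 by fractionation and blotting, with and without a γ-secretase inhibitor.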